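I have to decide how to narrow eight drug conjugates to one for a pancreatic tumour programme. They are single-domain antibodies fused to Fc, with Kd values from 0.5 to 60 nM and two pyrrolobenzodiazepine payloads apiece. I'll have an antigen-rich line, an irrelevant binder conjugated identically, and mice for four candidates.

My obvious baseline carries the same drug as the candidates. When a reference produces the outcome by itself, a real effect has less room to show. Psychologists meet this when inducing detachment: a supposedly neutral nature video also leaves viewers detached, so the induction looks feeble.

My irrelevant conjugate might kill cultured cells before the weaker binders engage. If its IC50 were 1 nM, occupancy there, C/(C + Kd), would be under 2% for my weakest, ignoring avidity. I'd call it untargeted and throw it out.

With conventional antibodies, a moderate binder can tie with the control in culture and still be best in mice. For this format that's only a suspicion, which animals must settle. I'll advance on specific binding after conjugation and on internalization, choosing four that span the affinities. I'll dose them equimolar beside the irrelevant conjugate, stepping down threefold until they separate. Then I'll follow blood levels for at least three weeks and regrowth for six to seven, and choose on lasting control and tolerability.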